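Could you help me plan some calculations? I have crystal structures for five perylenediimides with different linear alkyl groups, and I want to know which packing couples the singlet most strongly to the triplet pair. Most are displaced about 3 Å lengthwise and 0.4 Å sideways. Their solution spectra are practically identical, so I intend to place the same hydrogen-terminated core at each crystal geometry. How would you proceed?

Keep at least ethyl groups, oriented as in each crystal. At those displacements, chain hydrogens can sit over the neighbour's π core and alter the coupling up to about twofold, which solution spectra cannot reveal. Hydrogen and methyl both lose that contact, and the error goes either way, so your ranking could flip. Inspect the intact dimers and retain each chain through its contacting atoms. Support for ethyl is limited and computational, so compare its coupling with the full chain's for every packing with contacts, lengthening the cap if they disagree. Trust only gaps clearly larger than the remaining discrepancy.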